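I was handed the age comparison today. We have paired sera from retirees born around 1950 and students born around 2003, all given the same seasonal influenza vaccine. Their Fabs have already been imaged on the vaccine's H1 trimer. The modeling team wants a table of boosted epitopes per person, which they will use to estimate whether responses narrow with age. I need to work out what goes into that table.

Ordinarily I would score gains on the vaccine trimer, but that omits recalled antibodies whose Fabs cannot hold on to it. A memory cell has many receptors to compensate for weak binding, whereas a Fab on the column has one binding site. My groups grew up with different H1 strains, so unequal misses could pass for an effect of age.

I therefore need proteins from their pasts. I'll request H1 trimers from the early 1950s, the mid-1980s, 2007 and 2009. Each gets its own incubation with each bleed. I cannot skip the prevaccination grids, or lifelong antibodies would look newly boosted.

For the table, I'll mark an epitope when it appears or rises between bleeds on any single trimer, counting it once per person. Everything else gets entered as undetected.

I don't know how much this will change. The evidence is slight, and the frequency of misses within H1 is unknown. I'll begin with several people per group, retain the informative trimers, and check extra sites by paired serum competition before the modelers fit anything.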